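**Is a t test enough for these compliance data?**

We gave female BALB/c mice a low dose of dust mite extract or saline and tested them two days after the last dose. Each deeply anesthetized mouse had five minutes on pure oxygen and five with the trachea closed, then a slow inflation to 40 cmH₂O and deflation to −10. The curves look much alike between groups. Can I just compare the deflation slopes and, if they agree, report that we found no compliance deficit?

**Best answer**

Compliance in mite-exposed mice can look nearly normal when the maneuver starts with air already in the lung. Oscillometry and partial loops show losses of only a few percent where a full-range loop from degassed lungs shows about 35%. Had you used either smaller maneuver, a null result would leave the question open.

Your oxygen ventilation followed by tracheal closure degassed the lungs, however, and you then covered the full range. You also measured before the deficit would be expected to fade. The concern does not apply, so go ahead with your ordinary comparison.

1. Do the routine quality check for leaks and incomplete gas absorption, preferably blind to group.
2. Choose one linear stretch of the deflation limb, usually 3–7 cmH₂O, and compute C = ΔV/ΔP there for every mouse.
3. Read total lung capacity as the volume delivered at 40 cmH₂O, and residual volume as the air left at −10. Subtract the second from the first for vital capacity. Give the deflation volume at 10 cmH₂O as a percentage of total lung capacity too.
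4. Compare C with Welch's t test, using one value per animal, and report the difference with its 95% confidence interval.
5. Read that interval as you normally would. If it excludes any loss large enough to matter, you have evidence against such a loss at this dose. If it is wide, say that the estimate is imprecise.

If the slopes do agree, you can write, "No deficit was detected in compliance measured by full-range pressure–volume loops from degassed lungs." Include lavage eosinophil counts if you have them, so readers can judge how much inflammation your low dose produced. Keep the conclusion to baseline compliance, since these curves do not test airway hyperresponsiveness.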